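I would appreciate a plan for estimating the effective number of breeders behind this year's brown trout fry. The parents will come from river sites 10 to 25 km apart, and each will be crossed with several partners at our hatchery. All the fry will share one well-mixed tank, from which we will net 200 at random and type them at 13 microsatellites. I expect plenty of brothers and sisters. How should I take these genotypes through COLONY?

The chance that two randomly drawn offspring share a parent rises as the effective number of parents falls, and that is what a sibship estimate measures. Field sampling distorts this chance when it collects families in clusters, so analysts remove close kin found near each other. That introduces a choice of distance. In densely sampled wolves, widening it from 10 to 25 km lowers the estimate by roughly 40%, and removal is best kept within about one home range.

Your fry will be drawn at random from one mixed tank. Each family's chance of appearing follows its share of the cohort, so the siblings you catch are the signal you want. There is no spatial cluster to correct, and the distances between the parents' capture sites play no part in selecting fry. The ordinary analysis is right.

1. Take tissue from the 200 fry and score the 13 loci with your normal laboratory procedure.

2. Prepare the marker file, marking the loci as codominant and entering your laboratory's rates of allelic dropout and other typing errors.

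3. Enter all the fry as one offspring cohort, including every apparent brother and sister. If you routinely genotype the broodstock, enter them as candidate mothers and fathers.

4. Specify a diploid species with separate sexes. Choose polygamy for both sexes, because every parent will have several partners.

5. Select the full-likelihood method and run it at your usual run length.

6. Read the effective size and its 95% confidence interval from the sibship output. Since the sample comes from a single spawning season, label it the effective number of breeders for that cohort at the fry stage.

Run the complete sample of 200, and put that estimate and interval in the hatchery report.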